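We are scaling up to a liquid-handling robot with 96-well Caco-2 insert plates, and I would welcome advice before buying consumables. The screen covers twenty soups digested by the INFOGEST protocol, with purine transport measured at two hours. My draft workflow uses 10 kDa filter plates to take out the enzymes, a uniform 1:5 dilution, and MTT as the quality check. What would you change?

Buy 3 kDa filter plates and dilute 1:10, a combination that generally keeps monolayers tight. With 10 kDa, electrical resistance can plunge even at 1:10 while MTT stays reassuring, so leaks would score as hits. Even after 3 kDa filtration, only some foods permit 1:5.

Not every lab sees the same behavior, so qualify each soup in your plates. Read resistance before and after exposure, and calculate 100 × (soup after/before) / (medium-only after/before). Accept 80% or higher, provided viability also reaches 80% of control. Dilute failures further, and verify purine recovery.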